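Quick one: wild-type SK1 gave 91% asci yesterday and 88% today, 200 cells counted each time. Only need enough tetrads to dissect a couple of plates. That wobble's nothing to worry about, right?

Right, that's nothing to worry about. With 200 cells, each count carries about two percentage points of sampling error, so 91% and 88% are indistinguishable, and both are healthy for SK1. You have far more tetrads than you need, so go ahead and dissect.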